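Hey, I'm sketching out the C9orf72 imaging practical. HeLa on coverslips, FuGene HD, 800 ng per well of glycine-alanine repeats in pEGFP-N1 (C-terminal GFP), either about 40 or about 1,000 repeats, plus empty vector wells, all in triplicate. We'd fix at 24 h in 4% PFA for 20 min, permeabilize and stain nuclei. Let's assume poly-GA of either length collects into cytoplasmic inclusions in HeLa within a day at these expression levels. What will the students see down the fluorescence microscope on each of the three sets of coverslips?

Cells take up the complexes over several hours and begin expressing at different times, so by 24 hours they will range from untransfected to very bright. As poly-GA accumulates, it gathers into inclusions and carries GFP with it.

The tag could alter that behaviour, since GFP is about 27 kDa and 40 repeats are only about 5 kDa. However, it would have to keep the fusion soluble to change the picture, and inclusion formation is given at these expression levels. EGFP itself is soluble, and the empty vector would reveal any tag-driven puncta. During fixation, 20 minutes in PFA crosslinks both diffuse and aggregated protein, so both should remain fluorescent and in place after permeabilization.

The long construct also gives cells a smaller dose. At roughly 11 kb against 5 kb, 800 ng supplies about half as many plasmids, and each GFP is made only after some 2,000 repeat residues. This will probably mean fewer, dimmer green cells, but concentrating the signal into inclusions should keep it visible.

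Students should see diffuse green throughout the cytoplasm and nucleus with empty vector, which has its own EGFP start codon. With 40 repeats, they should see one or a few bright, compact cytoplasmic inclusions, often beside the nucleus, over variable diffuse fluorescence. With 1,000 repeats, they should also see cytoplasmic inclusions, possibly larger or more irregular, and probably in fewer cells. Every coverslip will include untransfected cells showing only the nuclear stain.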